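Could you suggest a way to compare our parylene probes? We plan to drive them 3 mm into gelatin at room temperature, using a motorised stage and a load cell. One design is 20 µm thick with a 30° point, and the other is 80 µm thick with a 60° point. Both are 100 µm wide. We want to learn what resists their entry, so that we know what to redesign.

You will be asking a single force reading to explain several processes. Anything pushed through a soft solid must open a path, may squeeze material ahead of it, and rubs along its sides. Both squeezing and rubbing can grow with travel, so they can produce much the same trace.

Your thicker, blunter design may break the gel differently, but it also has more surface to rub. Blame the wrong process and you could spend a fabrication run sharpening a probe that needed a coating.

With polyimide in agarose, sharp, thin tips can cut straight cracks at almost constant force over 1.5 mm. Blunt or thick ones can make conical cracks and compress the gel, steepening the slope tens of times. Friction can also make a sharp probe's force climb. Laboratories get mixed results, and for parylene in gelatin this is only a suspicion, so test it.

Run both designs to full depth, and fit each trial's slopes before and after puncture. Film with a dye that enters cracks. DiI at 2 mg/mL in ethanol serves in agarose, but confirm that it leaves intact gelatin unstained. Record withdrawal force too. Cones, with the tip lagging behind the stage, would argue for a thinner, sharper design. A straight crack with a substantial pull on withdrawal would argue for work on the surface.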